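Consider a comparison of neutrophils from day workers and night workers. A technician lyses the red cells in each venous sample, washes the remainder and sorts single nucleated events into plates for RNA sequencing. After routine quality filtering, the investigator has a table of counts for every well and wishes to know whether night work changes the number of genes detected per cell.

A direct comparison can mislead, because surviving reticulocytes lack nuclei and can slip into wells beside neutrophils. Their globin consumes reads and distorts gene detection. Allow for a large minority of wells being affected, although this expectation comes from limited mouse evidence and needs checking locally. Average log(normalised counts per million + 1) over HBA1, HBA2 and HBB for every well, and divide the histogram into tiers at its troughs. Keep recognisable neutrophils with adequate non-globin coverage, then model detected genes on shift and tier, with a random donor effect. Without troughs, substitute the score itself.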